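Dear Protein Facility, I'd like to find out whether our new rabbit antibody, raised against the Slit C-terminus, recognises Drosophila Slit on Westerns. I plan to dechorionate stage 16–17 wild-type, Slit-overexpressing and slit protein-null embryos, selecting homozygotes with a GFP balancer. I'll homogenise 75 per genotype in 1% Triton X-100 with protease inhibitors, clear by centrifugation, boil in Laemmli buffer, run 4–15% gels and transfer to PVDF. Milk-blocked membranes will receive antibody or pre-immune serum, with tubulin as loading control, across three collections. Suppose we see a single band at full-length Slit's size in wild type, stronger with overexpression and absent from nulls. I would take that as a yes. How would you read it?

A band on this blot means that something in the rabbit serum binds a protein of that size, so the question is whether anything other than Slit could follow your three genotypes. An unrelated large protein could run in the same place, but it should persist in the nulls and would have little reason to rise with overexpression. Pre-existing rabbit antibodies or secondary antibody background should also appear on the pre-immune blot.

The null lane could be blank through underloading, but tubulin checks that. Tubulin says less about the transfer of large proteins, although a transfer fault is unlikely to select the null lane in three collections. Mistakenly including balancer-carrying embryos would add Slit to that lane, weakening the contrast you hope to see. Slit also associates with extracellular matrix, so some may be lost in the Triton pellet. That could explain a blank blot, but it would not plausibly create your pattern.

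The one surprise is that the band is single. Slit is cleaved into a large N-terminal fragment and a smaller C-terminal one, so should a working antibody against that end have shown two bands? Only if enough of the fragment reached the gel. Pieces of a matrix-binding protein need not extract equally well, and a cleared Triton lysate could contain full-length Slit while holding little of the fragment. Labs differ in how readily they see it, and even in its apparent size, for reasons that are unknown.

That would matter if you took the missing band to mean that Slit is barely cleaved, or that the antibody cannot bind the fragment. Before making either claim, you would need to check fragment recovery in your own extracts. Your question, however, is only whether the antibody recognises Slit. The uncleaved protein contains the C-terminus too, and its identity rests on its size, its loss in nulls and its gain with overexpression. None of those depends on where the fragment went.

I would read that pattern as you do: the antibody recognises full-length Drosophila Slit on Westerns under these conditions. Go ahead as planned.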